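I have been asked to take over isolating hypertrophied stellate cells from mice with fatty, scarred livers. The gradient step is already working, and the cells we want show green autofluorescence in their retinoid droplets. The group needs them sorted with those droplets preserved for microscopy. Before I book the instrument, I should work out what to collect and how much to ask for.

My instinct is to take the most granular green events, but those mostly come out opaque, without separate droplets, while still looking pure by fluorescence. I need a side-scatter ceiling. I'll plot linear side scatter, ideally from the 561 nm laser, against log green so that the medium and high bands spread apart. Since the boundary varies, I'll test-sort both, inspect them under the microscope and cut where opaque cells begin to dominate. Then I'll collect the medium band. Only about half will be intact, so I'll request two to three times our requirement, plus handling losses.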